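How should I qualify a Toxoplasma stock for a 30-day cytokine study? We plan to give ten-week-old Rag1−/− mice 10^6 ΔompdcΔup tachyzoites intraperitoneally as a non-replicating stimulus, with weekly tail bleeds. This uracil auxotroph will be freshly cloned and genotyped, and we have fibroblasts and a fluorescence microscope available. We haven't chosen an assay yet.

Best answer: Most people would ask about stray wild-type parasites, but fresh cloning and genotyping deal with that.

I would question "non-replicating", an absolute description of something merely impaired. Activity too low for a standard assay can still drive a large response. Cells with disabled ORAI calcium channels, for instance, show no measurable entry yet keep spiking, probably on an undetected trickle.

Your trickle is probably tissue uracil. Three or four doublings in 12 days would escape a plaque assay, but that is a tenfold increase, and this dose kills Rag1−/− mice in two to three weeks. No reversion is needed, so testing only with and without supplement would pass an unsuitable stock.

Measure the concentration at which growth begins, beside cps1-1, which the host reportedly tolerates. Wash twice, infect fibroblasts for an hour without uracil, rinse, and add zero or 0.25–512 µM in twofold steps. Count parasites in 50 vacuoles per duplicate culture at 32 hours, on three separate occasions. Expect roughly 1 µM for yours and 32 µM for cps1-1. Given that gap, switch strains and pilot all 30 days with humane endpoints.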